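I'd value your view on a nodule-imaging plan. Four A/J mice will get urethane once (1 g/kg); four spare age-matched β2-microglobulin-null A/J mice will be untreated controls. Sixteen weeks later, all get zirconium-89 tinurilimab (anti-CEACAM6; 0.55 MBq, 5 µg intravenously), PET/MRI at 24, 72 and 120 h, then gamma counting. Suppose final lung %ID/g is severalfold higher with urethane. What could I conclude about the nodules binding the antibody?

IgG circulates for days because FcRn rescues it from degradation, and FcRn needs β2-microglobulin. Your null controls will therefore clear the antibody with a half-life of roughly a day or less, leaving far less in blood at 120 h. Lung holds a lot of blood, so that alone could produce a severalfold difference without any nodules.

So you couldn't conclude that the nodules bind it. Mice also lack a CEACAM6 orthologue, which makes specific binding doubtful. I'd use untreated wild-type A/J controls, count blood and dissected nodules, and compare a labelled isotype control in urethane-treated mice. To test CEACAM6 targeting itself, you need tumours expressing the human protein.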